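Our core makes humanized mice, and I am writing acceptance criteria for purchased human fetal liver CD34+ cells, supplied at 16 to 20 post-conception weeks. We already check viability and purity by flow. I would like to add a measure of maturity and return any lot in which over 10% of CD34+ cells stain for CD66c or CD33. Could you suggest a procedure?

That limit could have you returning perfectly ordinary lots. Liver CD34+ cells of this age commonly express CD66c as well as CD33, potentially as a majority, so a cutoff based on marrow expectations would mistake normal fetal staining for maturation.

Record both markers for information only while you learn their distribution. Stain an Fc-blocked sample of every lot for viability, CD34, CD38, CD45RA, CD90 and CD49f, with CD66c and CD33 on separate detectors. Establish the boundaries using fluorescence-minus-one controls from those same cells.

Count CD34+CD38−CD45RA−CD90+CD49f+ cells without excluding either myeloid marker, then note what fraction of them carries each one and how brightly. This shows how many phenotypic stem cells your rule would have called mature. Ask the supplier whether either antibody is used for depletion, and do not use them to clean up a lot unless the measured stem cell loss is negligible.

There are no established normal ranges, and staining does not prove that positive cells engraft. Keep your current criteria, and validate any addition against your own engraftment records.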